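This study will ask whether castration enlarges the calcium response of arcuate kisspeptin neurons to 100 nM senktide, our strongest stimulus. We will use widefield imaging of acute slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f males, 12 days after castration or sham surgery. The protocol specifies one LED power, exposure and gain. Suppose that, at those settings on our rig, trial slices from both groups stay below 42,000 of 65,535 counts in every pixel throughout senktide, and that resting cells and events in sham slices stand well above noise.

We will acquire both groups at the single setting in the protocol.

That choice needs justifying in this cross, because arcuate kisspeptin neurons are severalfold brighter at rest 5–19 days after gonadectomy, despite the constitutive promoter. They also respond more strongly to senktide. Light chosen on sham tissue alone may therefore clip the peaks in castrated tissue, while light chosen on castrated tissue alone may leave sham cells too faint. When no setting serves both, illumination has to be adjusted per slice to match baselines.

Here, the trial slices meet both requirements for a shared setting. The brightest pixel under the strongest stimulus uses less than two thirds of the camera's range, and the sham signals are clear. This holds whatever causes the extra brightness. Matching baselines would only introduce unequal light exposure.

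The analysis will proceed as follows.

1. Record a baseline and the senktide response in each slice, keeping power, exposure, gain and timing fixed. Log the delivered power.
2. Correct for movement, outline the cells and subtract background. Confirm during routine quality control that pixels remain in range.
3. Define each cell's F0 as its mean fluorescence during event-free baseline frames, and calculate ΔF/F0 = (F − F0)/F0.
4. Detect events by the same rule in both groups, and calculate the change in frequency and amplitude from baseline to senktide.
5. Compare those changes between groups, with the mouse as the experimental unit.
6. Report F0 alongside the amplitudes, since any difference in resting calcium would also affect the ratio. Describe it as resting fluorescence, because intensity alone does not establish calcium concentration.

The shared setting makes resting brightness directly comparable without extra images, so acquisition will go ahead as written.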